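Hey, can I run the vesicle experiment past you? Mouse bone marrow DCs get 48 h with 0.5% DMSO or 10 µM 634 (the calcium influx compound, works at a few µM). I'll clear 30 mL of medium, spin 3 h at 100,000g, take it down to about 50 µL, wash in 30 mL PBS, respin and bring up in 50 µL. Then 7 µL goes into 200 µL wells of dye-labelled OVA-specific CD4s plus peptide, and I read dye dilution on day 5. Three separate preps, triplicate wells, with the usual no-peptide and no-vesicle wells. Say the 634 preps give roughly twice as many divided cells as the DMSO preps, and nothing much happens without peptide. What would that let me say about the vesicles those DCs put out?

The first thing I'd check is 634 carryover, since calcium influx could help activate T cells directly, and a boost that needs peptide would slip past your no-peptide wells. But leaving 50 µL and washing in 30 mL dilutes it 600-fold, to about 17 nM. Putting 7 µL into 200 µL then gives roughly 0.6 nM, thousands of times below its working concentration.

Some could ride along in vesicle membranes, but reaching a few µM in the wells would require roughly 1% of all the original compound to stay in that tiny pellet through a 30 mL wash. That is a lot for so little membrane, so I wouldn't expect carryover to explain your result.

If the doubling holds across the three preps, you can say that 634-treated DC cultures yield a vesicle fraction with more capacity to support peptide-dependent CD4 proliferation. The quiet no-peptide wells show that it isn't simply acting as a mitogen, and the no-vesicle wells give you the baseline. Average the triplicate wells and treat the preps as your three replicates.

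Because you're adding equal volumes from equal amounts of medium, that is activity per culture, which could reflect more vesicles, more stimulatory vesicles or both. If you later want to claim that each vesicle is more potent, count the particles and compare matched doses.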